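A bacterial geneticist naturally assumes that mutating a small regulatory RNA breaks one contact with its messenger, so a matching change in the messenger should restore control. But the same bases may pair at two sites. If both are needed, repairing one fails, and a real interaction is dismissed.

Similarly, replacing one cysteine in the enzyme AMPK, made in bacteria, also removes a self-added phosphate that stabilises its drug-binding pocket, possibly because oxidation of the cysteine drives that addition. A working enzyme then seems unresponsive to drugs. Each experimenter makes one change and gets two losses.

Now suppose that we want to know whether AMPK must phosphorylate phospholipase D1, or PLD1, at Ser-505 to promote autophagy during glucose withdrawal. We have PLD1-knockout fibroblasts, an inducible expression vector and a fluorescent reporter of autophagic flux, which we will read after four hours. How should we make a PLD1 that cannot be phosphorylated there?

We too must alter a part that may have a second job. Our serine corresponds to the shared bases or the cysteine, and the possible extra casualty is catalysis. The RNA error hides a real interaction, whereas ours could invent a requirement: any need for the lipase would look like a need for its phosphorylation. And we have no matching repair to make, so we must choose a harmless replacement.

Analogy won't tell you which. On limited evidence, and for unknown reasons, the customary alanine abolishes PLD1's basal activity, while glutamine preserves it. So make S505Q. Before looking at autophagy, confirm that its resting lipase activity, with empty-vector background subtracted, matches wild type at equal expression. At an untested serine, build alanine and glutamine together, and let that measurement choose.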